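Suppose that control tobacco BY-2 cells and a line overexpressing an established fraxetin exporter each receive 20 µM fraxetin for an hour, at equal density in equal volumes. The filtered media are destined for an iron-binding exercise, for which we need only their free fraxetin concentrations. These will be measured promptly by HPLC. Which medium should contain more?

Unequal biomass could distort the comparison, but the cultures are matched.

The assay does recognise just one form of a compound that cells modify, and such selectivity causes trouble whenever a part is taken for a total. Counts of brain astrocytes run low in this way where many lack the chosen marker, S100B. Likewise, free fraxetin inside BY-2 cells omits the larger glycoside pool, and can rise in an exporting line, falsely suggesting import.

That may well happen in these flasks. However, we are inferring neither a total nor a direction. The quantity wanted is free fraxetin in the filtrate, exactly what HPLC measures, and no store inside the discarded cells can make that reading wrong.

Expect more in the exporter's medium. Read each fraxetin peak against the ordinary standard curve and use those concentrations.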